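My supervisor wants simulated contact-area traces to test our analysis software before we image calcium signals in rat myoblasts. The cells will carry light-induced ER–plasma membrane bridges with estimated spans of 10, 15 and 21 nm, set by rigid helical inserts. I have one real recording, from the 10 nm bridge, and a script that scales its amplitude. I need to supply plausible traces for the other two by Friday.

Above all, I must give the longer bridges a larger formation rate, a smaller recovery rate and a larger residual fraction. Scaling amplitude alone would make the normalized traces coincide, whereas the 21 nm trace should lead on the way up, lag on the way down and finish highest. Deriving rates from effective concentration would also fail, because it makes the shortest bridge the most persistent.

I will generate the rise as A₀ + ΔA(1 − exp(−k_on·t)) and the fall as P + (A_peak − P)exp(−k_off·t). The plateau is P = A₀ + f(A_peak − A₀), where A₀ is baseline and f is the residual fraction. Fitting our recording anchors the 10 nm values. From there I will raise k_on and f and lower k_off at each longer span. Any synthetic images should show larger islands at about the same density.

I know the direction but have no dependable scaling law, so I will label the increments illustrative. Recordings at matched expression and illumination, long enough to show stable plateaus, will eventually replace them.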